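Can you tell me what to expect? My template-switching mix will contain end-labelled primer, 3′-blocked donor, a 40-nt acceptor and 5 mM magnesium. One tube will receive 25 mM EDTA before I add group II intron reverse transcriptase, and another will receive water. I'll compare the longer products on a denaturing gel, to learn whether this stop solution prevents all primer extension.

Most people would ask whether there is enough EDTA, but you have a fivefold excess over magnesium. You are also reading bands by size, which lumps together different products of equal length and flatters the expected one. In your water tube, jumps to a second donor and free primer starting at template ends may well give switched-length cDNA without acceptor. Measuring acceptor switching would require sequencing those bands.

Your question, though, is whether any extension occurs. Every one of those products needs an active polymerase, so their identities cannot change the answer. Expect extended bands with water and only primer with EDTA, because the enzyme needs free magnesium. Load equal amounts, compare all the signal above the primer, and accept the stop solution if extension appears only in the water lane.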